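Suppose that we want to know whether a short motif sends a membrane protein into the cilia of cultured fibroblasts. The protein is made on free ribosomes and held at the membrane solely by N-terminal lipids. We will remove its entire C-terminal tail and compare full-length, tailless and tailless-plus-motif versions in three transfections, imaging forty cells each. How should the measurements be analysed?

Before treating this as a test of the motif, consider what else a complete truncation removes. Neighbouring functions often share residues, so the loss of one can be mistaken for the failure of another.

In a membrane-spanning protein, cutting at the helix boundary can discard a lysine or arginine that probably secures its cytoplasmic end. The protein may stay in the endoplasmic reticulum despite a sound motif, and one must restore that residue, with and without the motif, before interpreting anything. That problem requires a transmembrane helix. This protein has none, and its lipid attachment lies at the opposite end from the cut.

Analyse the three constructs as planned. Subtract background, divide ciliary by whole-cell signal, and average within each transfection. Then compare the tailless protein with and without the motif, using transfections as replicates and the full-length protein as the benchmark.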